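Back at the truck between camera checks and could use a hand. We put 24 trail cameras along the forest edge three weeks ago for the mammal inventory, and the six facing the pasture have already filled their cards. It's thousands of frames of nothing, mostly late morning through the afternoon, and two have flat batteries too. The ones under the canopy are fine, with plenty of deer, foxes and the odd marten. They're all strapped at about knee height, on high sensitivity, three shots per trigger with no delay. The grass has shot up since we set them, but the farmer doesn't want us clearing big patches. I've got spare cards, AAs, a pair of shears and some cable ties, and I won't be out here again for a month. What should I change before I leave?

Sunlit grass waving in front of the sensors is almost certainly triggering them, so change the six pasture cameras and leave the canopy settings alone.

- Turn them along the edge or back into the trees, ideally onto an animal trail and away from direct sun. This is the change that matters most.
- Shear a narrow wedge two or three metres long in front of each, down to ankle height to allow for regrowth, and cable-tie any waving branches back.
- Drop sensitivity to medium and use one or two shots with a 30 second delay. Low sensitivity risks missing martens.
- Give all six empty cards and fresh AAs, lithium if you have them, and check the clocks, especially on the two that died.

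If one has to face the pasture, raise it to about a metre and tilt it down at the trimmed patch, accepting that you'll miss some smaller animals. Do a crouched walk test, then leave each armed for ten minutes while the grass is sunny and moving. If it still fires, move it a few metres under the canopy. Night-only scheduling is a last resort, since it loses daytime species.

Keep the full cards, as there may be animals among the blanks and MegaDetector can sift them. Note today's changes and each camera's last frame so you can correct the trap nights.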